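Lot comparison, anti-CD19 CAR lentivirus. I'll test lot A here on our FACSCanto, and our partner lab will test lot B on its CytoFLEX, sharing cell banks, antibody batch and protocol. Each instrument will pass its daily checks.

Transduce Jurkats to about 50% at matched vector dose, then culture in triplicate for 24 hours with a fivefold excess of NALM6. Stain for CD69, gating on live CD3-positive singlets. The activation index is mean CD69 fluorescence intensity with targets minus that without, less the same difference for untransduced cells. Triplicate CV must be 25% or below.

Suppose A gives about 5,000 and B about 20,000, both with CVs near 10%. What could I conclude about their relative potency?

The index is a difference between fluorescence intensities, so it carries the arbitrary units of the cytometer that measured it. The subtractions remove background but leave the scale intact: an instrument that reads everything four times higher gives four times the index.

Could the sites really differ that much? Easily. The Canto and CytoFLEX have different detectors, gains and numerical ranges, and the same tube can read severalfold apart or more. Daily checks hold each instrument to its own baseline, and shared reagents don't align the scales. CVs near 10% only describe agreement among wells within one run. Since lot changes together with instrument, operator and day, their effects cannot be separated.

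The fix is to exchange aliquots and test both lots side by side on one cytometer, over several vector doses and in independent runs. If testing must stay split, each site should report potency relative to a common reference lot included in every run.

Both lots appear to confer target-dependent activation, but their relative potency is unknown. B could be stronger than, equal to or weaker than A.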